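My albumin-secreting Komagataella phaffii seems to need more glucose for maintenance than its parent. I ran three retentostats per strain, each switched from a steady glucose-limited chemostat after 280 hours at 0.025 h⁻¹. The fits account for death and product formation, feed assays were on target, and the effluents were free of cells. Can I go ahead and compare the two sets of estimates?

Yes, compare them directly. Culture history can confound such a comparison when some vessels spend longer in the slow chemostat, because that can raise later maintenance even after steady state is reached. All six of yours switched at seven volume changes, so the phase was both limited and matched.

Treat each vessel's estimate as one replicate, subtract the parent's mean from the producer's, and report the difference with a Welch confidence interval. If the interval excludes zero, you have evidence of a strain difference under these conditions.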